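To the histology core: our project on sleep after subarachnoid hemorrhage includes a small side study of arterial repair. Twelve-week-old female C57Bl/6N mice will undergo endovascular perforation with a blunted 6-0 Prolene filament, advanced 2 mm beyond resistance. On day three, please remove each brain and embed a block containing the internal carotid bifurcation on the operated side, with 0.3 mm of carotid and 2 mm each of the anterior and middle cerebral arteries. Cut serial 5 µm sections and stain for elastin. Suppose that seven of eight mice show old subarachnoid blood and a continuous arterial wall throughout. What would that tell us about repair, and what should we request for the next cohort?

A 6-0 filament is roughly 0.1 mm across, comparable to the lumen of these arteries. Even if recoil halved the hole, it would span about ten 5 µm sections, so we are unlikely to step over it in a complete series. An oblique cut could obscure it on one slide, but hardly on every slide in seven animals.

Could it have healed? Platelets and fibrin seal a puncture within minutes, and cells can begin covering the plug within days. Rebuilding an organized elastic lamina takes weeks at least, and adult arteries do it poorly. On day three we should therefore see broken elastin with thrombus between the ends, however well repair is going. Failed perforation is also a weak explanation, because old blood shows that something bled well before dissection. But blood spreads through the basal cisterns, so it cannot tell us which vessel opened.

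That leaves the question of whether the hole is in our block. We sample 2 mm of each branch, which should cover a tip that entered either and punctured nearby. We sample only 0.3 mm of carotid, about three filament widths, although its intracranial course is several times longer. Resistance is felt blindly and need not mark the bifurcation. A stiff filament could catch at a more proximal bend or branch origin and exit there, and the further 2 mm would then be traveled outside the vessel. Lifting the brain could leave that very segment, with its adherent clot, on the skull base.

Continuous walls would tell us nothing about repair. The puncture very probably lies outside the block, with the proximal carotid our best guess, though unproven. For the next cohort, request serial elastin sections of the entire intracranial carotid, from skull entry through both existing branch lengths, fixed and decalcified with brain and skull base together. Score repair only where an elastic lamina break identifies the wound.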